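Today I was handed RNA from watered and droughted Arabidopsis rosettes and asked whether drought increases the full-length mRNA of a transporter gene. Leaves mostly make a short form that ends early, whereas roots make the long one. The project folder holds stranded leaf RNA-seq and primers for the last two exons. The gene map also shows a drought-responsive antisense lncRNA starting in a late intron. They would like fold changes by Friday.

Before using those primers, I need to know what else could contain the last two exons. The lncRNA means there is a promoter inside my gene. If it fires both ways, a sense RNA could start there and splice an unannotated exon onto the transporter's tail. Drought might then raise my signal without adding any full-length message. Sequencing the band would not help, as the products would be identical.

I know this from mouse heart Trdn, which proves nothing about a plant, so I will test it here.

First, I will mark the short form's terminal exon and the lncRNA's promoter, using leaf H3K4me3 data if I can find any.

Next, I will view sense reads alone, looking for coverage that resumes by the promoter and split reads joining a new exon to the host. If the coverage is too thin to judge, I will assume the later exons are shared.

The choice that matters most is the forward primer. It must sit upstream of the internal promoter, in the transporter's orientation. I will put it in the host exon just before that intron, with the reverse in the exon after. The short form lacks this junction, and an internally started RNA lacks the forward site. Plant introns are small, so I will make the reverse primer straddle the junction to exclude unspliced antisense RNA.

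Then I will run both pairs, calibrated to root cDNA, calculating Q = E^(Cq of root − Cq of leaf), where E is each pair's amplification factor per cycle. If distal Q greatly exceeds bridging Q, I will look for the internal start by 5′ RACE.

Friday's fold changes will come from the bridging pair, normalized to drought-stable references. Calling the RNA full-length will take long-range PCR, and any protein claim will need a blot showing the right size.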